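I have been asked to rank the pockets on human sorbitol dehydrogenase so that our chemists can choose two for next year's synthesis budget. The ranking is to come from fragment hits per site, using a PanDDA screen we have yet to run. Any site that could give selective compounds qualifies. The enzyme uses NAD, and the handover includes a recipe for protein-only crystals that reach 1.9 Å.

My ranking will only be as good as those hits. Without NAD, its binding loops may differ between crystals despite good diffraction, and PanDDA would report the differences as events. I could end up recommending a floppy loop while overlooking real sites. The NAD pocket is a poor prospect for selectivity anyway, so I will co-crystallize 20 mg/ml protein with 5 mM NAD to saturate it. Since the precedent is slim, I will check about 40 solvent-only crystals for recurring loop events before screening or counting anything.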